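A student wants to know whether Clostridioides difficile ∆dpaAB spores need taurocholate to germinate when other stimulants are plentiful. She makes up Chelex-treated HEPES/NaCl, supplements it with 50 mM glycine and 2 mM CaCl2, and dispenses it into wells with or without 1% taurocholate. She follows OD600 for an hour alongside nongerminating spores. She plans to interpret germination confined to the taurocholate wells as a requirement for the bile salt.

**1. When can removing metals mislead a germination assay?**

It misleads when a minus-calcium condition loses both the co-germinant signal and the low-micromolar calcium that germination appears to need, probably as a cofactor.

**2. Could that happen in her wells?**

No. Every well receives 2 mM CaCl2 after the resin treatment, far above the trace requirement, and only taurocholate varies.

**3. How should she proceed?**

She should subtract the nongerminating control's percentage OD loss and compare the conditions as planned. Germination only with taurocholate shows that it is required under these conditions.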